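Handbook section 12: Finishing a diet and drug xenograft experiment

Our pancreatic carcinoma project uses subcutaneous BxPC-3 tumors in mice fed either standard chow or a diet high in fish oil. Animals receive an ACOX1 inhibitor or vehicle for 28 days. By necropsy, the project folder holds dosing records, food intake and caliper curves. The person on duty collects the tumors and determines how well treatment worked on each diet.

A caliper reading arises from cancer cells, stroma, necrosis and fluid together. With fish oil and ACOX1 inhibition, cancer cells can disappear while that total holds steady. Our prespecified endpoint is therefore viable burden, with size secondary.

1. Weigh, bisect, drain uniformly and reweigh each tumor, because trapped liquid adds mass.
2. Embed complete cross-sections and cut at least three evenly spaced levels, because cell death is patchy.
3. Stain pan-keratin, vimentin and nuclei, with adjacent H&E, to distinguish cancer, stroma and necrosis.
4. Analyze entire sections blind at fixed thresholds, because attractive fields favor surviving cancer. Keep torn sections, which may represent strong responses.
5. Measure keratin-positive cells with intact nuclei outside necrosis and skin, since debris and epidermis stain too.
6. Divide their area by tissue area, omitting holes, and multiply by drained weight to estimate each mouse's living cancer.
7. Test drug effects within diets and the interaction on log burden, since response may depend on diet.

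The underlying evidence is preliminary, so verify scoring manually in each arm and compare composition between arms.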